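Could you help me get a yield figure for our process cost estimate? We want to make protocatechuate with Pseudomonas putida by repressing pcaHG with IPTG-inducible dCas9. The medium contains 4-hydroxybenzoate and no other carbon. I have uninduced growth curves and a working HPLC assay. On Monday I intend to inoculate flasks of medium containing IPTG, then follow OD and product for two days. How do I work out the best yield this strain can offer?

When cells depend on the repressed pathway for all their carbon, the strength of the block can depend on when repression starts. IPTG present from the outset may give more biomass and less product than IPTG added during early growth, so Monday's design could overstate your costs.

1. Start flasks from a washed, uninduced exponential preculture. Give one set IPTG immediately.
2. Give a second set the same dose as soon as ln(blank-corrected OD) begins climbing linearly. Their OD must still be below one eighth of the uninduced plateau, because the existing dioxygenase takes roughly three doublings to thin out.
3. Track growth rate in short sliding windows against an induced non-targeting strain at similar density. The second set's minimum may be little more than half the first's.
4. Sample both sets repeatedly for HPLC, and calculate yield as moles of protocatechuate formed per mole of substrate consumed.

Evidence for this timing effect is narrow and may not extend to pcaHG, so base your costing on whichever schedule yields more in your flasks.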